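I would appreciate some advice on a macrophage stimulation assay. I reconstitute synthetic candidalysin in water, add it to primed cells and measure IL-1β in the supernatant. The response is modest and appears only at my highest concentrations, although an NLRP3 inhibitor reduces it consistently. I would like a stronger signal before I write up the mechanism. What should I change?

The usual move is to add more peptide, but that may just add more particles. Water can leave candidalysin largely undissolved, making it look weak while the engulfed solids activate NLRP3. Start with new powder and dissolve it in pure DMSO to 1 mM. Titrate around and below 1 µM, keeping DMSO at 1% in treatments and controls. Look for microparticles at 200× before repeating the inhibitor. Results are inconsistent across labs, so include your old stock for comparison. If inhibition disappears along with the particles, your proposed mechanism may be an artefact.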